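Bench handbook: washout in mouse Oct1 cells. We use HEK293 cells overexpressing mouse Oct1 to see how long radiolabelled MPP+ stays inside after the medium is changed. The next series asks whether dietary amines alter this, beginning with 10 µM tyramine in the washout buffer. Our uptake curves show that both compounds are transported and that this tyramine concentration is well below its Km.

Allow for slower washout. Scaling trans-stimulation by S/(Km + S) predicts a slight acceleration, yet with OCT1 a second substrate far below its Km can roughly double retention within two minutes. Evidence is narrow, so check this species and pair directly.

1. Estimate internal tyramine as Vmax × S/(Km + S) × time ÷ cell water volume. Accumulated substrate may obstruct export, although that mechanism is unproven.
2. Load for 60 minutes, wash twice and lyse time-zero wells, so that unequal loading cannot masquerade as retention.
3. Add buffer with or without tyramine. Do this even if tyramine leaves MPP+ uptake untouched, because uptake does not report on the inner face.
4. Count cellular label at 20 and 40 seconds and at 2, 5 and 10 minutes, since the gap can open early.
5. Divide tyramine counts by buffer counts. Ratios above one indicate slowed efflux.
6. Repeat in empty-vector cells and assay cellular tyramine, to establish Oct1 dependence and actual exposure.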